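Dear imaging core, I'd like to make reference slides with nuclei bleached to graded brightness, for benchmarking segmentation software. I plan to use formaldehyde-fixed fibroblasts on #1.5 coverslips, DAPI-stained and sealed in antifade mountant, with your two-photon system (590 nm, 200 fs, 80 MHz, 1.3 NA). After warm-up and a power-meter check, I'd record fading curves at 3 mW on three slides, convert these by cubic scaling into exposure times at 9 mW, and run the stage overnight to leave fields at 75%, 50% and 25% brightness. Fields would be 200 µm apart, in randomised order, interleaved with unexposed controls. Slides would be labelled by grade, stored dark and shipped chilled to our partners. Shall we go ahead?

These slides need to reach the intended brightness and still have it when your partners image them. Warm-up, randomisation and interleaved controls deal sensibly with overnight drift. The 200 µm spacing should be adequate provided the scanned fields are smaller than that, since two-photon bleaching is confined near the focus. Bulk heating from water absorption should be slight at this wavelength and power.

The cubic conversion is less secure. It assumes that tripling the power speeds bleaching 27-fold, but measurements at one power cannot establish an exponent. Two-photon bleaching can be steeper than quadratic, yet the order depends on the dye, mountant and intensity. At 590 nm, two photons deliver the energy of roughly 295 nm light, which can also excite DNA and protein and open other damage routes. If the true dependence were quadratic, a field intended for 25% would stay at roughly 63%, assuming simple exponential fading.

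The mountant also does more than slow fading. If it remains liquid, it provides a medium through which DAPI can move, and DAPI is only reversibly bound to DNA. Formaldehyde fixes the chromatin, but does not anchor dye added afterwards. Intact dye from the mountant or the many unexposed nuclei can therefore replace bleached molecules over days or weeks. Darkness does nothing to prevent this, and chilling only slows it. The grades could drift together while the controls look almost unchanged. DAPI can also photoconvert to green-emitting forms, though that matters little if partners use only the blue channel.

I would hold the production run for a pilot with two precautions. Measure the fading curves directly at 9 mW with the final scan settings. Then re-image the graded fields against their controls after the full storage and shipping interval, releasing slides only if the ratios hold. I am confident the extrapolation is unsafe, and think recovery is a substantial risk, particularly with a non-setting mountant.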